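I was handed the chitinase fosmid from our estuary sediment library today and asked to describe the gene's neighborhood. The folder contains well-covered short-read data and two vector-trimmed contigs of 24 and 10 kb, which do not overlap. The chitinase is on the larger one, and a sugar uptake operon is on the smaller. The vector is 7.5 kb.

I cannot call these neighbors yet. I could have two separate inserts between two backbones, with assembly and trimming having erased the evidence. Their 34 kb total is no comfort, because adding two vectors gives 49 kb, which still packages.

I will restreak the clone and assemble long reads without trimming, insisting on reads through each entire backbone into both unique flanks. Then I will check the map with a diagnostic digest. Meanwhile, my description will say that linkage is unknown and the contigs could come from different organisms.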